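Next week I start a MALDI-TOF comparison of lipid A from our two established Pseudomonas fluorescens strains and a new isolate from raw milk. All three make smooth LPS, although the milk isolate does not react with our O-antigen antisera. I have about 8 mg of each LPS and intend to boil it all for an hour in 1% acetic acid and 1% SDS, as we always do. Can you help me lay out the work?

Hold back most of that material and add two days for a pilot. Your milk isolate may be another serotype, possibly with a different core, and could need several times the usual acid, SDS and heating. Few such cases are documented, so let a gel decide. Good spectra cannot, because they show the liberated lipid and miss what stays attached.

Boil a small sample as planned beside a dependable strain. Compare equal treated and untreated loads by silver-stained SDS-PAGE, adding an untreated lane at one-tenth strength. Aim for a ladder weaker than that lane, which indicates at least roughly 90% release.

If it falls short, try 2% each of acid and SDS, then 4%, checking hourly over four hours at 100°C. Commit the bulk to the mildest successful setting, and keep your usual recipe for strains that pass.

Should you escalate, cross-check a separate LPS extraction with 1 M acetic acid (100°C, 1.5 to 4 hours). Give an established strain the harsher treatment too, to expose artificial phosphate, aminoarabinose or acyl losses, and document all conditions.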